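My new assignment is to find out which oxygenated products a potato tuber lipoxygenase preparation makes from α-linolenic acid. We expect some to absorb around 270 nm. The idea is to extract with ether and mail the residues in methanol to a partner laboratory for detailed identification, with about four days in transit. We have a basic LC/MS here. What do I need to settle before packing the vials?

Four days in methanol is the part I need to examine. Extracts from the fungal enzyme FoxLOX and this same substrate contain a 1:1 pair of 9-methoxy-16-hydroxy trienes once handled in methanol. That finding is limited to FoxLOX, but triene absorption in my potato extract would be reason enough to check. Our partners, seeing only mailed vials, could mistake a solvent product for an enzyme product.

I'll rehearse the journey here with one new extract. A third goes onto the LC/MS immediately, with methanol absent from both sample preparation and mobile phase. Another third goes into methanol and the last into dry acetonitrile, both at shipping temperature. I'll sample those at ten minutes and four days, searching the free acids for twin peaks at m/z 323 in negative mode and comparing the whole profile with the initial run.

If methanol changes nothing, the shipment can go as proposed. If the pair appears only there, I'll exclude methanol from shipping, and from workup too if ten minutes suffices. Dry acetonitrile on dry ice is then my first candidate, although its protection is unproven. I'll ship that way if it reproduces the initial profile, and otherwise arrange fresh incubations at the partner laboratory.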